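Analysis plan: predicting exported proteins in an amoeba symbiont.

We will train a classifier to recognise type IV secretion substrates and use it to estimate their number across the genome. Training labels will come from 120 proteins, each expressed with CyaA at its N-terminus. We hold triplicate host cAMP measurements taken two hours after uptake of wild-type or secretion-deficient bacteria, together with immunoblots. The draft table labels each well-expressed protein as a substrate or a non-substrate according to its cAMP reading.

Every negative label rests on a fusion with the reporter at the same end. Although type IV signals are typically C-terminal, certain substrates are delivered efficiently only as candidate–CyaA. The opposite fusion can be abundant and intact yet undeliverable, and triplicates simply repeat that failure. A classifier trained on this table could learn tolerance of an N-terminal reporter and underestimate the repertoire. Cross-validation would not expose the error, because the held-out labels share it.

We will therefore settle the labels before training.

1. Relabel all current negatives as inconclusive. Existing positives with proper controls stand.
2. Complete the pair of constructs for each unresolved protein, and build both for any new candidate. For candidate–CyaA, remove the candidate's stop codon and end translation after the reporter. Retain the promoter and backbone.
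3. Verify expression of each fusion in wild type and the secretion mutant.
4. Assay both orientations in both strains, alongside amoebae without bacteria, CyaA alone and a known substrate in its validated orientation. Derive background from the first two controls. Accept negatives only if the known substrate shows secretion dependence in that assay.
5. Assign "substrate" when either orientation is reproducibly above background and falls clearly in the mutant. Never average the orientations.
6. Assign "translocation not detected" when both are expressed and negative, recording the orientations and the two-hour sampling time. Exclude unresolved proteins from training.
7. Do not copy labels within families, since proteins sharing a domain can need opposite orientations. Do not annotate an N-terminal signal merely because candidate–CyaA works. Any signal mapping will follow once a working orientation is known.

Orientation dependence is documented for too few proteins to supply a correction factor. We will report how many of our labels change, and compare the genome-wide estimates from the draft and revised tables.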